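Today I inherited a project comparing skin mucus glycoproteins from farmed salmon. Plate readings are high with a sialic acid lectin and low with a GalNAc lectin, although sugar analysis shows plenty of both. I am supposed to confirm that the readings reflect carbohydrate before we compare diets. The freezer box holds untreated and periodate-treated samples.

Sugars without vicinal diols, including 3-substituted GalNAc, survive periodate. My treated samples therefore cannot serve as sugar-free blanks. The strong sialic acid reading will probably fall, but the weak GalNAc reading could rise if inner residues become reachable. I cannot be sure of that for salmon mucus, so I will compare several doses with a mock treatment, judging each lectin separately. For any increase, I will reduce aldehydes, compete with free GalNAc and check an oxidized nonbinding glycoprotein. Persistent binding alone will not tell me that recognition is independent of glycans.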